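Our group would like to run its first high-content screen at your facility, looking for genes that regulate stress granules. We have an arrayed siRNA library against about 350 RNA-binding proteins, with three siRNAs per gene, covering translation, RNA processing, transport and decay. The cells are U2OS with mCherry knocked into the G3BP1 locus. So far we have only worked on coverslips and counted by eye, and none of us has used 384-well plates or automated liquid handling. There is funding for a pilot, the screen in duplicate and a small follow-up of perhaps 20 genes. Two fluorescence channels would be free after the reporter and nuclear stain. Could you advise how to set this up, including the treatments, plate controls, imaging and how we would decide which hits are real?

Start with a pilot to optimise reverse transfection (about 1,000 cells per well, 10 nM siRNA, 72 hours) and practise dispensing. Titrate arsenite (50 to 500 µM, 45 minutes) to roughly half-maximal response, so both increases and decreases show.

Screen stressed and unstressed plates in duplicate, about 16 altogether, leaving edge wells unused. Scatter non-targeting, PLK1 (transfection) and ISRIB (suppression) controls across each, aiming for Z′ near 0.5.

Stain eIF3b to confirm granules, since G3BP1 also marks other puncta, and phospho-eIF2α to flag upstream effects. Image 500 cells per well at 20x, measuring granule number, area and percentage of positive cells.

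Call hits when two of three siRNAs exceed an absolute robust z-score of 2 in both replicates, flagging cell loss or reduced mCherry. Confirm your 20 with independent siRNAs, qPCR and a second stress, then rescue the best. Splicing or export knockdowns may suppress granules indirectly by depleting cytoplasmic mRNA, so check those hits with oligo(dT) FISH.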